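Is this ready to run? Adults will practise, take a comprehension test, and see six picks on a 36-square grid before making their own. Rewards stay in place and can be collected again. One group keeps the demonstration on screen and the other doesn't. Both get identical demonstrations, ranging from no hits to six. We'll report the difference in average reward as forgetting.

Unequal demonstration quality would be the usual worry, but your groups see the same ones. My concern is that one average covers many people, and a sharp change in some gets flattened by the rest. Likewise, a single growth rate can make an additive look harmless to bacteria when it strongly alters one later phase of their metabolism. Your participants are like those phases, and you could report general forgetting that few of them show.

Once the demonstration disappears, a minority of adults can take to repeating all of it, misses included. We don't know why, and practice and comprehension tests don't prevent it. Before running, add a strategy classification. Mark anyone who repeats all six picks on at least half their trials, excluding perfect demonstrations. Compare how common they are in each group, and show the reward gap both including and omitting them.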